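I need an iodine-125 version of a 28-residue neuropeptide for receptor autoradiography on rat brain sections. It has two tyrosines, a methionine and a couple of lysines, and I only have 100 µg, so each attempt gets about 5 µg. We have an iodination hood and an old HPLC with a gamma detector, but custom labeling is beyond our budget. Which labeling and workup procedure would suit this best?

I'd use lactoperoxidase, which is gentle on methionine, followed by HPLC.

In the hood, combine 5 µg peptide, 18 to 37 MBq iodide and 1 µg enzyme in 50 µL azide-free 0.1 M phosphate, pH 7. Use silanized glass or low-binding polypropylene, since plain glass may retain much of so little peptide. Add 5 µL of 0.003% peroxide twice, five minutes apart. At ten minutes, dilute with 0.1% TFA and inject. Assay the emptied tube to check for sticking.

Run C18 with acetonitrile/TFA rising 0.5% per minute. Monoiodinated products follow unlabeled peptide, giving about 80 TBq/mmol when resolved. Collect into buffer with 0.1% BSA, freeze aliquots, and test each peak's binding, since the two isomers can differ.

Rehearse once with cold iodide to locate the peaks. Iodide preactivated in an Iodogen tube is a good fallback for poor yields. Try Bolton-Hunter reagent if both tyrosines matter for binding and the lysines don't.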